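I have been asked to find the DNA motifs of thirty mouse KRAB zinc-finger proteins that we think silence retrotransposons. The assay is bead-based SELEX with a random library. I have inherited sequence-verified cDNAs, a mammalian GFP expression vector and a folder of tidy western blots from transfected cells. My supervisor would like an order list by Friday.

Whether a C2H2 array yields a SELEX motif depends heavily on the system that made it, and a tidy blot does not predict the outcome. For human arrays, wheat germ extract works about half the time, roughly three times as often as human cell lysate, and bacterial translation does worse still. So wheat germ heads my order list, however natural mammalian cells seem.

I will move the cDNAs into an SP6 vector with N-terminal eGFP, adding array-only versions of the long ones. Each selection needs 5 µL of coupled transcription-translation reaction per cycle. I will pull the fusions onto anti-GFP beads, rinse off the extract, and give them an hour with the library in zinc-supplemented buffer.

Carrying this over to mouse is an extrapolation, and even the human advantage is loosely known. My first batch will therefore include a few identical fusions made both ways, with mouse CTCF as a known binder. I will count motifs that replicate, and ignore brightness unless it is absent. Transfected cells can be my second attempt for whatever fails.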